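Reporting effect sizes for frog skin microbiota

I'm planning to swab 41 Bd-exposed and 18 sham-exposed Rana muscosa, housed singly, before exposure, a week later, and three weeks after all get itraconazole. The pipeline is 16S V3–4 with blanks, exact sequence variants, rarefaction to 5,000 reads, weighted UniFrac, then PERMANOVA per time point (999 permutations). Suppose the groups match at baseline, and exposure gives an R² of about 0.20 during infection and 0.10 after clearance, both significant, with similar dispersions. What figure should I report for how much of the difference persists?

The obvious figure is about half, since exposure explains 20% of community variation during infection and 10% after clearance. Matching baselines, similar dispersions and itraconazole in both groups make that a fair comparison.

Could the choice of weighted UniFrac undo it? This metric emphasises abundant lineages and discounts swaps between close relatives, so another metric could give different R² values. That would matter most if you were claiming complete recovery from a null result, or making a claim about rare taxa. Here you detect a difference at both times using the same metric on both groups. The choice defines what you measured, and naming it is enough.

Do say what has halved. R² is a share of variation based on squared distances, so half the R² corresponds to roughly two-thirds of the separation between group centroids, if within-group spread stays the same. With 59 frogs, chance alone gives an R² of about 0.02, which both values comfortably exceed. Bootstrapping frogs within groups, keeping each frog's time points together, will give you an interval for the ratio.

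So report about half, expressed as variation explained, with both values alongside: "Bd exposure explained about 20% of variation in community composition during infection and 10% three weeks after treatment (weighted UniFrac, PERMANOVA). Roughly half of the effect, measured as R², therefore remained after clearance."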